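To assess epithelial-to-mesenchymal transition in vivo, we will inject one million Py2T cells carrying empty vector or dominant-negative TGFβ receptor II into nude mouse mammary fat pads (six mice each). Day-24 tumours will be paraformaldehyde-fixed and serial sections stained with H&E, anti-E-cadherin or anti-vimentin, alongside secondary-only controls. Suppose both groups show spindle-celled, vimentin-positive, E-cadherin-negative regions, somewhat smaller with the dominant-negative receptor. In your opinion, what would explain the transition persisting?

I picture a Py2T cell arriving in the fat pad. Within minutes it is in a needle wound, and over the next days it meets hypoxia, inflammatory cytokines and TGFβ. If it makes enough dominant-negative receptor, it senses that TGFβ poorly and may remain epithelial. Over 24 days, some descendants could lose expression or respond to other signals, so a persisting transition is plausible.

Then I picture the host fibroblast next to it. It has normal TGFβ receptors, migrates into the wound and multiplies as the tumour grows. Nude mice have a perfectly capable stroma. At fixation, this cell is spindle-shaped, vimentin-positive and E-cadherin-negative without having undergone any transition. Both cells are murine, and neither these stains nor the secondary-only controls reveal which one was injected.

Could host cells account for whole regions? Reactive stroma can occupy substantial areas of a mammary graft, so it could supply much or all of the residual signal. Nuclear atypia would hint at tumour origin, but would not settle it. The smaller regions could mean that tumour cell transition was blocked and only stroma remains, that it was partly blocked, or that the altered tumours recruited less stroma.

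I therefore wouldn't conclude that the transition persisted. I expect host stroma to contribute to these regions in both groups, and its share cannot be determined from this design. I would give both lines a stable lineage label, such as nuclear GFP, and co-stain for that label, E-cadherin and vimentin on the same section, scoring only labelled cells. If the constructs already carry a reporter, I would stain for that. If labelled mesenchymal cells remain, I would check the dominant-negative receptor and nuclear phospho-Smad2 in them. Retained phospho-Smad2 would point to lost or incomplete blockade, whereas its absence despite receptor expression would support another inducing pathway.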